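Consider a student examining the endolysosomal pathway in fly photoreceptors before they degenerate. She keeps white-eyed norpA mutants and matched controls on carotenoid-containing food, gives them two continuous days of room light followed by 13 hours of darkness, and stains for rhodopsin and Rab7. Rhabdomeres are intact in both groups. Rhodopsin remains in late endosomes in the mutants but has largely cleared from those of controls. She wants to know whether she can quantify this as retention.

Lighting must suit the mutant and the readout. Dim conditions risk a false negative when the aim is to detect early Arl8 changes in white-eyed flies with a mild crumbs allele. That assay calls for 12-hour days at 2,100–2,500 lux and dark nights.

This student is measuring rhodopsin retention in norpA, for which her room-light schedule is sufficient. She should proceed without brighter lamps, which could damage this mutant. She counts rhodopsin-positive late endosomes per ommatidium, averages within each fly, and reports any excess over controls as retention.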